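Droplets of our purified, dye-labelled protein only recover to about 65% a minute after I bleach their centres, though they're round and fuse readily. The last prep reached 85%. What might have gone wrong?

Possibly nothing, since 65% at one minute may just mean slower recovery, and round, fusing droplets can still contain a slow component. Record for five to ten minutes to see whether the curve really plateaus. If the difference persists, I'd check these in order.

1. The droplets may be older. Many condensates stiffen over minutes to hours, so compare at a fixed time, such as 15 minutes after mixing.
2. The measurement may differ. Larger spots recover more slowly, and bleaching much of a droplet depletes its fluorescent pool. Match droplet sizes, keep the spot under a third of the diameter, and correct fading against an unbleached droplet.
3. The conditions may have shifted. Match salt (including carryover from the stock), pH, crowder and temperature, use fresh reductant, and seal the passivated chamber.
4. The prep may contain aggregates or nucleic acid. Spin at about 20,000 g for ten minutes, run a gel and check A260/A280, which should be around 0.6 for typical clean protein after dye correction.
5. The labelling may differ. Remove free dye, which inflates recovery, and use about 1% labelled protein to limit photocrosslinking.

The quickest test is to run both preps side by side in the same buffer, about ten droplets each. If only the new one lags, repeat size exclusion, adding nuclease and a high-salt wash beforehand if needed.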